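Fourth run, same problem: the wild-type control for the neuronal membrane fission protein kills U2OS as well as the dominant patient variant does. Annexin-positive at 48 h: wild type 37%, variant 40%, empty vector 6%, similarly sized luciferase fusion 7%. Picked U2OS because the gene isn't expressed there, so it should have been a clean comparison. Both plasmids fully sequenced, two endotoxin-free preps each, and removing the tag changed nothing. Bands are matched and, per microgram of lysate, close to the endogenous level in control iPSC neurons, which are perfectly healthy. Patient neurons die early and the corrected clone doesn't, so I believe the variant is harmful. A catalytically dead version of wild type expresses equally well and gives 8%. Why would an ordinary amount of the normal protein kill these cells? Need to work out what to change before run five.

U2OS may express a paralog doing the same job, so ordinary amounts of wild type push total activity to toxic levels. That's unproven, but your dead control shows the killing requires activity. Alternatively, U2OS may lack a neuronal brake or tolerate less fission, or untransfected cells may be diluting your blot.

First, blot both cell types for paralogs, and immunostain to check dose per cell, titrating down if it's high. If U2OS has an abundant paralog, make run five vector, wild type and variant, transfected 24 hours after control or paralog siRNA. Use a confirmed knockdown that leaves vector cells healthy, and normalize to vector within each siRNA. If wild type drops to baseline while the variant still kills, that supports toxic gain of function. Confirm with a second siRNA.

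Otherwise, coexpress candidate neuronal regulators, looking for one that rescues only wild type, or move into corrected iPSC neurons, comparing wild type, variant and dead protein by low-dose inducible lentivirus. Add a catalytically dead variant, and image the target membrane before death.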